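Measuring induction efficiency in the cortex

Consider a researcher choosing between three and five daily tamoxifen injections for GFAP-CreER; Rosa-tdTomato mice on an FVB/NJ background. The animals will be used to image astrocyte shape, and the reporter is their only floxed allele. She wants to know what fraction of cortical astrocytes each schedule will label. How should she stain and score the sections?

Identify astrocytes with a glial marker, then divide the number that express tdTomato by the total counted. Use matched cortical fields from several mice per schedule.

A CD31 search of vessels, including those in skin, is needed before deleting a new tumor suppressor combination. One GFAP-CreER line reaches rare endothelial cells and gives angiosarcoma when Pten, Trp53 and Ptpn12 are lost together. Here, recombination only switches on a reporter, and labeled endothelium would not alter the astrocyte fraction. Use glial staining alone, and choose the schedule whose labeling suits the imaging.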